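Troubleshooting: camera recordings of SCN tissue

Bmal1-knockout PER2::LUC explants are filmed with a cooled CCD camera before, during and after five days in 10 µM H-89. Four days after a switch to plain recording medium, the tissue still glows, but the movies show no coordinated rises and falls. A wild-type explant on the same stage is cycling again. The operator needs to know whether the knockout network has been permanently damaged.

**Likely explanation:** After prolonged H-89, Bmal1-null explants usually remain arrhythmic through one medium change. Neither the inhibitor's reversibility nor the wild type's recovery guarantees a restart.

**Action:** Transfer the explants, including controls, into warm, drug-free medium with luciferin a second time. Film for at least another week. Look for repeated peaks resembling each explant's pretreatment pattern, and disregard a lone peak after the transfer. Consider damage or run viability challenges only afterward.

**Limits:** The evidence is thin and the cause is unknown, so score recovery separately after each change.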